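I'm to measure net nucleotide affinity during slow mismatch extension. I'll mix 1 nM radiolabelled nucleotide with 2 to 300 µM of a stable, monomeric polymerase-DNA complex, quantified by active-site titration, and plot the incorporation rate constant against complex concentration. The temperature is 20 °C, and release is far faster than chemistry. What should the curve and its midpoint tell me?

The obvious worry is dead enzyme, but my concentrations already count only active sites.

More interesting is that I'm imposing a one-event scheme, and an omitted event would distort whatever I fit. Geneticists get misleading dates when they force a single population expansion onto DNA that records two. With polymerases, a rate midpoint can sit well above the net Kd, possibly because a second nucleotide binds weakly and hastens chemistry as nucleotide concentration rises.

Any such step needs enough nucleotide to drive it, though, and mine stays at 1 nM throughout. I'm varying the complex, which outnumbers nucleotide at least two thousand to one, so essentially no enzyme will hold two. The rate constant simply follows the fraction of nucleotide bound. I expect a hyperbola whose midpoint is the net Kd, and I'll fit it in the ordinary way.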